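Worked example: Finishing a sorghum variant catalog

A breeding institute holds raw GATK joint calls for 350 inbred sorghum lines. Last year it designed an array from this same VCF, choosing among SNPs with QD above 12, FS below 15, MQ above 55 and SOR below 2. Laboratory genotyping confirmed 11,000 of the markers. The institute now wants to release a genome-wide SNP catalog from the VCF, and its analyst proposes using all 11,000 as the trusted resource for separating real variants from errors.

Variant quality score recalibration learns what good variants look like from a callset's annotations at trusted positions. An array list can mislead it when some markers, although real, are poorly measured by the reads at hand. These sites distort the model, and a sensitive tranche lowers the passing score to retain them. Such a list must first be cleared of records with QD < 2, FS > 60, MQ < 40 or SOR > 3.

Here the markers were selected from the very VCF being recalibrated, under tighter limits on all four annotations. None could fail that screen. The analyst's proposal is sound, and the ordinary procedure follows.

1. Declare all 11,000 markers as a VariantRecalibrator resource, with training=true and truth=true.
2. Express confidence in the resource as a Phred-scaled prior, Q = −10 log10(1 − p). For p = 0.95, this is approximately 13.
3. Fit the model to the raw calls in SNP mode. A reasonable starting set of annotations is DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
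4. Run ApplyVQSR at 99.9% truth sensitivity. About eleven markers will fall below the cutoff, whose position is set entirely by well-measured sites.
5. Prepare a benchmark for routine validation. From the most deeply sequenced lines, retain hard-filtered SNPs with no missing genotypes, a minor allele count of at least two and heterozygosity no greater than 20%.
6. Compare principal component clusters and linkage disequilibrium decay with the benchmark. If also evaluating plain hard filtering, first set aside the SNPs that both approaches retain, since they conceal differences. Indistinct clusters or unusually rapid decay would justify a stricter tranche.

This validation is indirect, because the benchmark is itself a product of filtering. If it shows the expected structure and similar decay, the institute can release the catalog built from its complete marker list.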